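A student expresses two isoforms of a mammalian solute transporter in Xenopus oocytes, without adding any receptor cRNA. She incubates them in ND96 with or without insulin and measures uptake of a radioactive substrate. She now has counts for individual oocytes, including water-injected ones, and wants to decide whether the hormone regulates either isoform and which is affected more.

**1. How do these counts arise, and what might they miss?**

Insulin activates the oocyte's own receptor, and downstream signaling can change how much substrate the expressed transporter brings in. The size of that change depends strongly on the bath. As little as 2 mM K⁺, the amount in ND96, can make a severalfold response look negligible and reverse the order of two isoforms. Tight replicates offer no protection, and high K⁺ is no remedy.

**2. How should she run the experiment?**

She should express in ND96, then rinse into K⁺-free medium containing 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. Both treatment and uptake take place in it. She can begin with 30 minutes of insulin, titrated from 50 nM to 1 μM, and 60 minutes of uptake at 25°C, checking that stimulated uptake is linear. A parallel ND96 series is needed, with untreated and water-injected oocytes for each medium.

Before accepting a negative, she should see phospho-Akt and phospho-ERK rise. Adding 50 μM LY294002 should remove most stimulation, and an inhibitor-only group accounts for its lowering of basal uptake. Urate uptake by OAT10 and URAT1, preloaded with their counter-anions, supplies a responder and a nonresponder, respectively.

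**3. What should she calculate, and what may she conclude?**

She should subtract background, then report S/B and S − B, where S is stimulated and B is basal uptake. Omitting K⁺ can alter the baselines unequally, and the same increment on a higher baseline gives a smaller ratio. Every ranking must therefore name its measure and buffer.

A response shows that regulation is possible, without giving its magnitude in vivo, and may not extend to other substrates or efflux. The approach fails for transporters requiring external K⁺. Its mechanism is also unsettled, and comparing phospho-Akt and membrane voltage between media would help clarify it.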